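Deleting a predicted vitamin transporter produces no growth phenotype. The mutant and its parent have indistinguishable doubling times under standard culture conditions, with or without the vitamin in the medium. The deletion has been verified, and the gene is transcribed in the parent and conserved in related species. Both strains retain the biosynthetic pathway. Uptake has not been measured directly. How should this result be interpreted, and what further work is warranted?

This is the expected result for a strain that makes its own vitamin. Biosynthesis most likely covers demand, so the experiment shows that the gene is dispensable under these conditions but leaves its function open. Less likely explanations are that a second transporter compensates or that the predicted substrate is wrong.

The most informative next step is to make growth depend on uptake. Delete a biosynthetic gene in both backgrounds, choosing a step that the supplied vitamin bypasses, and supplement generously during construction. If the double mutant cannot be recovered, use CRISPRi or a pathway inhibitor. Compare the parent, both single mutants and the double mutant in defined medium across tenfold vitamin dilutions, roughly 0.1 nM to 100 µM, plus a control without vitamin. The low end matters most, since high concentrations can enter by other routes. Wash and starve the inocula first, and avoid yeast extract and ordinary casein hydrolysate, as traces of vitamin can hide the effect.

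If the double mutant needs more vitamin than the biosynthetic mutant, and restoring the transporter gene reverses this, you have good evidence for a role in uptake. If both respond identically, suspect another uptake route or a different substrate. Look for paralogues, examine neighbouring genes and any upstream riboswitch, and test precursors and alternative forms of the vitamin, which many such transporters salvage. If neither grows at any concentration, the organism may be unable to import or use the form supplied.

While building those strains, try other temperatures, since synthesis that suffices at the optimum may fall short away from it. Biotin, for example, can speed Staphylococcus aureus growth at 30°C while making no difference at 37°C. This may not hold for your organism, so first check the parent with and without the vitamin below and above its optimum. If it benefits, test whether the transporter mutant loses that benefit.

To establish transport directly, measure initial uptake of labelled vitamin in the parent, mutant and complemented strain, with excess unlabelled vitamin as a specificity control. Grow the cells without the vitamin, which often represses its own transporter. Expression in a heterologous host lacking both synthesis and uptake is a good fallback if redundancy obscures the result.

If the gene is peripheral to your project, it is reasonable to stop and report that it is not required for growth under the conditions tested, stating the medium and temperature.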